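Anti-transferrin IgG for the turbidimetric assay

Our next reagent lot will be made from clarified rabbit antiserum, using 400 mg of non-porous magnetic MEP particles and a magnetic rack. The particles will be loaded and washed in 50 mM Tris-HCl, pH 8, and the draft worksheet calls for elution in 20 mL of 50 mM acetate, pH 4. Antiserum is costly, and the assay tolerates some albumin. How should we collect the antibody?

1. Make 0.5 M acetate as well, using roughly 0.08 M sodium acetate plus 0.42 M acetic acid, adjusted to pH 4. At the worksheet's 20 mg/mL of particles, it recovers about three-quarters of bound antibody in one pass, while 50 mM recovers below a fifth.
2. Try each buffer on an equal small portion of loaded particles at that concentration, since labs have not all had the same result. Do this before considering a lower pH.
3. Record antibody, purity and pH for both eluates. Use an antibody-specific assay, because the stronger buffer releases extra albumin. Expect purity near 75% instead of over 90%.
4. Stay with 50 mM if its yield is sufficient, as its product is cleaner. Otherwise, shake the main batch in 20 mL of 0.5 M acetate for ten minutes and collect on the rack. Keep the full volume, because a third of it would leave about half the antibody behind.
5. Repeat the 0.5 M elution, which takes total release to around 90% with no further loss of purity, and pool both eluates for the reagent lot.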